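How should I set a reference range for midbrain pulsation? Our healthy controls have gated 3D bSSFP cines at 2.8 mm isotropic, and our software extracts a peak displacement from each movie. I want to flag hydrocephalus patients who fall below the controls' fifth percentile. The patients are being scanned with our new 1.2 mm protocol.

Most people would match the matrices, smooth equally in millimetres, and take the percentile. If your software uses phase-based optical flow, that could flag normal patients, because voxels above roughly 1.8 mm can still inflate your control values. It deduces movement from intensity, so tissue-fluid mixing may add apparent motion.

Acquire controls at 1.2 mm, process them exactly like the patients, and calculate the cutoff from those. Evidence for this bias is qualitative, with no established correction. To assess your old data, scan volunteers repeatedly at both resolutions and compare the discrepancy with ordinary rescan scatter.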